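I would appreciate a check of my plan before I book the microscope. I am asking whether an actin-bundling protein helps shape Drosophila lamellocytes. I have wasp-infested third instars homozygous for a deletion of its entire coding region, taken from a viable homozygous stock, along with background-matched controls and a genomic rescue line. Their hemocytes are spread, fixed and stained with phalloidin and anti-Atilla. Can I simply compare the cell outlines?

Yes, go ahead. Leftover protein is a concern when lamellocyte RNAi relies on a late, weak driver such as atilla-Gal4, and that is when the earlier, stronger Tep4-Gal4 is worth bringing in. Your larvae and their mothers lack the gene altogether, so there is no protein to clear and no driver to choose.

Image Atilla-positive cells blind to genotype, measure area and circularity (4π × area / perimeter²), and compare the three groups using independent bleeds as replicates. A defect that the rescue corrects can be assigned to your gene.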